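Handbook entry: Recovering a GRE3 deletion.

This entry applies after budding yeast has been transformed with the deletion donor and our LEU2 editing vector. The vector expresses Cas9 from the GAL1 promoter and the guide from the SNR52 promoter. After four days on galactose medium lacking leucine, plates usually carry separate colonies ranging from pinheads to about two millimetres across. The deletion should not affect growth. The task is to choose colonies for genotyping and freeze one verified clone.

Pick well-separated colonies as usual, with no preference for small ones.

1. Confirm the promoters on the map. Large colonies become suspect when nuclease and guide each have a GAL1 promoter, because recombination between the copies tends to give fast-growing, poorly edited transformants. This vector drives its guide from SNR52, so there is no second copy to recombine with.
2. Restreak eight to twelve convenient colonies, including large ones. Single-GAL1 plasmids also give mixed sizes, but size is not known to predict editing with them. There is no reason to wait for the pinheads.
3. Amplify across GRE3 with primers beyond both homology arms, so that the product reports on the chromosome. Sequence clones that give only the shorter band.
4. If you need a backup clone, take the positive fraction as p and test ln(0.05)/ln(1 − p) more, rounded up. At p = 0.6, four colonies give at least a 95% chance of another hit.
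5. Cure the vector and check growth against the parent before freezing, to avoid banking a petite.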